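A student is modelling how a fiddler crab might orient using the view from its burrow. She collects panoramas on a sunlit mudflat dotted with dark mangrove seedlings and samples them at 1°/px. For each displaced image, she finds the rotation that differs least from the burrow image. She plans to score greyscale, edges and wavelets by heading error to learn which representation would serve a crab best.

Which control is missing, and why?

She needs greyscale with sky pixels zeroed in both images, checking that horizon contrast drops. Otherwise bright sky can make pixels track nearby, shifting seedlings, while the other encodings remove uniform sky for free.

How could it change her conclusion?

Pixels might climb from last to tie with edges and surpass wavelets, though mudflats need their own test. Only outperforming this control shows that features help.

Would coarser images favour wavelets?

Probably not. Their strength comes from fine detail in distant landmarks, so she should try 0.5°/px.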